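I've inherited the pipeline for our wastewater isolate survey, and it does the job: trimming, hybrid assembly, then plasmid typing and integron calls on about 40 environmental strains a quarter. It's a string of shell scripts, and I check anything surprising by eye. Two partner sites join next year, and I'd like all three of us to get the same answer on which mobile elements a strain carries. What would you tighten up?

I'd first freeze the software and databases, since version drift is the easiest way for three sites to disagree. Put the scripts in Git, run them in one versioned container with dated database copies, and record the versions in every report. Snakemake or Nextflow helps, but a rewrite is optional.

Next, check the assembly step. Short-read-first assembly can fragment repeat-rich plasmids and integrons, or drop part of one from a genome that looks complete, while long-read assembly can lose or duplicate small plasmids. Hybracter handles both by assembling long reads first and recovering plasmids with Plassembler. Losses vary between labs, so align old and new assemblies for a few strains, including any with extreme GC. Agree on library kits and basecalling model too, since ligation preparations and size selection underrepresent small plasmids.

Then turn your checks by eye into written rules. Reasonable starting points are 50× short reads, 30× long reads and under 5% contamination, with fixed identity and coverage cutoffs for replicons. Report elements as present, absent or unresolved, and keep untypeable circular contigs, because environmental plasmids are often missing from typing databases. Before calling something absent, map both read sets back and assemble any leftovers, and require the long-read assembly and raw reads to agree.

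Finally, have every site analyse the same reads from five or six well-characterised strains, then sequence those strains independently. The first round exposes computing differences and the second exposes bench differences. Rerun those reads after every update.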